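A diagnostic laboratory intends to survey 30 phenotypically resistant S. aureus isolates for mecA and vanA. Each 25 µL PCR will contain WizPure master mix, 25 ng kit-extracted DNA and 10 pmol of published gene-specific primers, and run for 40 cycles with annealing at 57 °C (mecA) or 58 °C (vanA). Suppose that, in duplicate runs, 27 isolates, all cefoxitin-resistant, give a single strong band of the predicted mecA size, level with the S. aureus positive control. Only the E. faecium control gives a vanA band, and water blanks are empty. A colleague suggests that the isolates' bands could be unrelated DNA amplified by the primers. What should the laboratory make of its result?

Your colleague's suggestion is possible in principle, since 40 cycles can bring up misprimed products and a gel shows length without showing sequence. Consider what it would require here, though. Both primers would have to bind an unrelated region, facing each other, at just the spacing that mimics mecA, and amplify it strongly at 57 °C in 27 isolates without producing other bands. Mispriming more usually gives faint, multiple or wrongly sized products. Your primer concentration of 0.4 µM and your template input are both ordinary, so neither encourages it.

You also have independent support from the phenotype. All 27 isolates resist cefoxitin, and mecA is by far the commonest cause of that resistance in S. aureus. The alternative needs both a coincidental product and another resistance mechanism across those isolates. For vanA, there are no isolate bands to explain away, and the E. faecium control shows that the reaction works.

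Contamination with real mecA DNA would mimic the correct size more readily than mispriming would. However, the empty water blanks argue against contaminated PCR reagents. They don't test extraction, but strong, repeatable bands that agree with the phenotype give you little reason to suspect that step.

I would report mecA as detected in 27 of 30 isolates (90%), consistent with MRSA, and vanA as not detected in any. Unrelated amplification is very unlikely, and you don't need sequencing before accepting the result. The remaining three should be reported as mecA not detected. If any of those is also cefoxitin-resistant, check that its DNA amplifies and test for mecC, but that follow-up would not affect the 27 positives.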